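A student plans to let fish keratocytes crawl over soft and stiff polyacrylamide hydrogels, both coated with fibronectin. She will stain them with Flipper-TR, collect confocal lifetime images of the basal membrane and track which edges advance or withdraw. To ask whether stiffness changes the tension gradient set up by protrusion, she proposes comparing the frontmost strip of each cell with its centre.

She should plot lifetime inward from both advancing and withdrawing edges, on each gel, before choosing which pixels to compare.

**1. What could her proposed comparison miss?**

In cells on glass, a band 1–2 µm wide reads high even at retracting or actin-arrested edges. It can inflate or imitate the protrusion gradient, which extends over 10 µm. Whether cells on hydrogels have this band is unsettled, which is her reason to look.

**2. How would she recognize it?**

She should group pixels by edge distance and compute Σ(nτ)/Σn, weighting each mean arrival time τ by its photon number n. A narrow elevation at both edge types marks the band. A long fall behind only the advancing edge points to protrusion.

**3. What should she then compare between gels?**

With no band, she keeps the edge pixels. With a band and long falls at both edge types, she tries actin-arrested reference cells. With a shared band and a long fall only at the front, she first tries slopes fitted from 2–3 µm to 10–12 µm, resized to her keratocytes' profiles.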